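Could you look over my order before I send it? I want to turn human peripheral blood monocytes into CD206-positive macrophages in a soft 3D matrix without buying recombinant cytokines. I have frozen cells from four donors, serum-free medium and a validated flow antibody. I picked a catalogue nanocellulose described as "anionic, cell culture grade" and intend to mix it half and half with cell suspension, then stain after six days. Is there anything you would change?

Change the gel to phosphorylated nanofibrils, at 0.5% solids and around 0.84 mmol/g phosphate. Your catalogue product is probably carboxylated, which could cost you half your positive cells. Anionic groups are not interchangeable, even when stiffness and substitution match, and sulfate is weaker again.

Also skip the equal-volume mixing, which would thin the gel considerably. Autoclave it, blend 950 µL with 50 µL of 10× PBS, and fold in 50 µL of concentrated cells. Only one phosphorylated material underpins this advice, so run unstimulated and M-CSF/IL-4 wells once to verify yours.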